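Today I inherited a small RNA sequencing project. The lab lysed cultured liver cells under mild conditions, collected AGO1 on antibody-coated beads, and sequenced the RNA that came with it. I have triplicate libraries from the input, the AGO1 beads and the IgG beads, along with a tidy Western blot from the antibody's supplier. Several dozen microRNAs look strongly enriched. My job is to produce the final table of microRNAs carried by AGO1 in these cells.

My first instinct is to rank by enrichment over IgG, but that only tells me what this antibody collects. AGO1 has close paralogs that also carry microRNAs, and a read does not record which protein held it. If the antibody captures folded AGO2, its cargo will be reproducibly enriched too. A Western of denatured protein cannot exclude that. I do not know how likely it is, as the evidence on frequency is thin, but I can test it.

First, I will compare the antibody's target region with AGO2, AGO3 and AGO4, and find selective detection antibodies for the plausible cross-reactors.

Next comes the part that matters most, which is an identical pulldown from AGO1-knockout cells alongside wild-type cells. Finding AGO2 on wild-type beads alone would be ambiguous, since it might share a larger complex with AGO1. A knockdown would leave AGO1 for the beads to concentrate.

I will split each input, IgG and IP sample between RNA measurement and protein blots. AGO1 and its relatives are similar in size, so they need separate membranes. I will look for each relative in the IP even when I cannot see it in the lysate.

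Then I will compare the inputs. The microRNAs must still be present in the knockout for their loss from the beads to mean anything. If a paralog has increased, the knockout may overstate normal cross-capture, so I cannot simply subtract its counts.

If the paralogs and a microRNA drop to background in the knockout IP while remaining in its input, I can list that RNA's recovery as dependent on AGO1. If a paralog and the RNA stay above IgG, I will mark the carrier as unresolved, though AGO1 may carry it too. Resolving those entries will take another antibody validated by knockout IP, or separate pulldowns of tagged Argonautes expressed at comparable levels.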